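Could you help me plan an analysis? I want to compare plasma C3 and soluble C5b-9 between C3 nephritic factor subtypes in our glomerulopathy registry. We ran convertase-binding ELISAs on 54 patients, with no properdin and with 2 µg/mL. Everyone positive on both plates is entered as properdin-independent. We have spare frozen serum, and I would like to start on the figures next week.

Rebuild the groups before you plot anything. Your independent group may include properdin-inhibited antibodies, which stabilize convertases in serum only when properdin is blocked. These often stay ELISA-positive at 2 µg/mL, which is less than blood contains. Pooling them with antibodies active in whole serum could blur a real difference. Sorting by signal loss won't rescue the labels, since independent antibodies also lose binding.

1. Mark the subtypes as undetermined, keeping the binding values.
2. Mix each serum 1:1 with normal serum to restore C3. Form convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step.
3. Run time courses with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum. Score when control lysis is back at background, around 30 and 40 minutes untreated and 50 and 60 minutes treated.
4. Divide mean lysis by that of matching pooled normal serum from the same run. Set each condition's cutoff at the healthy donors' mean ratio plus three standard deviations, checking for outliers because healthy people can carry inhibited activity.
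5. Assign the groups from these results. Dependent antibodies are active only with properdin, independent ones either way, and inhibited ones only when it is blocked.
6. Confirm with purified immunoglobulin in properdin-depleted and normal serum. Compare magnitudes, as inhibited antibodies may act weakly in the latter.
7. For support, repeat the ELISA with zero and 0.5–4 µg/mL properdin, preferably going higher. Subtract each sample's C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Compare half-maximal inhibitory concentrations and confidence intervals with functionally typed references, since no thresholds are validated.

Then compare your markers, keeping inhibited carriers separate. Their antibodies' clinical relevance is unknown, so include a comparison with your C3NeF-negative patients.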